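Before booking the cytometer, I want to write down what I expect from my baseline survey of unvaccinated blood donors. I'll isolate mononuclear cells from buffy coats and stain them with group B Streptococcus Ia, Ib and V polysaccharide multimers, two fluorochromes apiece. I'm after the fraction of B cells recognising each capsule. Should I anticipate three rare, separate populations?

Most people would gate on B cells, plot each probe's two colours against each other and accept every double-positive. If I do that, I'll count some cells under several serotypes. These sialylated multimers stain a substantial multi-serotype population that survives both precautions. Siglecs, particularly Siglec-9, are partly responsible, probably by binding the capsule's terminal sialic acid.

So my order will be Fc block, surface antibodies, 10 µg/mL anti-Siglec-9 in FACS buffer, and finally multimers at 2.5 µg/mL for half an hour on ice. I expect fewer multi-serotype cells, with some probably left over. I'll call a cell Ia-specific only if it has both Ia colours and none of the other four, and likewise for Ib and V.

Will blocking lower my three frequencies? Not necessarily, as that definition already rejects the multiple binders. To find out, I'll give portions of the first buffy coat no antibody, isotype at 10 µg/mL or the blocker. For the survey itself, I'll block every donor and report exact-pair and multi-serotype frequencies side by side.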